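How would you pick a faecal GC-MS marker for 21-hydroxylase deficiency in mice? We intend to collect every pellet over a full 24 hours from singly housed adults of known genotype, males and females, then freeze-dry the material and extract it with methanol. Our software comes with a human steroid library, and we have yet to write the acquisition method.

Best answer: The daily steroid rhythm is the obvious worry, but collecting around the clock takes care of it. I would think harder about looking for one animal's waste products in another's catalogue. Excreted compounds bear the marks of whichever enzymes handled them, so an identical block can yield different end products in different species.

Your mice will have surplus progesterone, and they attach more hydroxyls to steroids than human pathways suggest. Accept only library matches and you could discard your best signal, then blame the pellets.

In urine, the compound known to distinguish mutants of both sexes is tetrahydroprogesterone with three added hydroxyls, likely at 6, 11 and 16. Urinary tetrahydrocorticosterone separates only females, as it is below detection even in healthy males. Biliary excretion and gut bacteria may change the picture in faeces, so treat the hydroxylated compound as a candidate.

Collect urine and pellets from the same animals, prepare methyloxime-trimethylsilyl derivatives of the hydrolysed extracts and run both in full scan. Within each sex, search for mutant-enriched peaks, including unnamed ones, starting with the calculated ions at m/z 683, 652 and 562. Tetrahydrocortisol can give these too, so compare entire spectra and retention indices. Adopt a faecal peak only if it separates independent genotyped mice and agrees with plasma progesterone.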